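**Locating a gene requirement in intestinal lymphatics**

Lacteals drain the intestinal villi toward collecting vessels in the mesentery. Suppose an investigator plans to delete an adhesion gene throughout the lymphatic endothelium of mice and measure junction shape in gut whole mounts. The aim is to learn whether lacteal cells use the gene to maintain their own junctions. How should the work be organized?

A quick look at the villi alone could assign the gene a role in lacteals when the damage began elsewhere. Lacteal junctions become defective after pan-lymphatic VE-cadherin deletion, probably secondary to mesenteric collector damage. In juvenile ear skin, Efnb2 deletion disturbs capillaries even with a driver that normally spares them. For a new gene, this is a risk to check.

1. Add a deletion that targets collectors and spares lacteals. Confirm that pattern with a reporter in gut and mesentery at the intended induction age.
2. Induce Cre-positive control littermates for both lines.
3. Collect mesentery as well as intestine, and stain for VE-cadherin and LYVE1.
4. Inspect the collectors, then score lacteals from matching gut regions blind to genotype.

Normal lacteals alongside damaged collectors show no detectable spread at that time, which makes a local reading of a pan-lymphatic defect more credible. Abnormal spared lacteals point to an indirect effect, although an additional local role remains possible. In that event, report a requirement somewhere in the targeted cells and do not assign it to the lacteals.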